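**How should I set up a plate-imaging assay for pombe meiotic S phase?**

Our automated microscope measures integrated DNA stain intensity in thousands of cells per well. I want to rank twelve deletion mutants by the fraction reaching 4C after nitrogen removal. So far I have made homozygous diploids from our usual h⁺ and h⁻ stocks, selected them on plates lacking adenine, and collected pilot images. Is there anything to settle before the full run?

**Best answer:** Change the diploids first. Those selected by ade6 complementation include cells that express a single mating type or that mate, probably because mat1 keeps switching. The former should sit at 2C as though replication were blocked, and the latter add objects with extra DNA. Your microscope may recognize a zygote, but a DNA stain cannot tell you why a cell stayed at 2C. Your ranking could therefore reflect the mixture in each well.

1. Start with prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch. Link natMX to one mat1 allele and hphMX to the other. This step matters most.
2. Introduce each deletion into both parents with a third marker. Include differently colored reporters driven by the P-specific map3 and M-specific mam1 promoters.
3. Mate on malt extract agar. A day later, streak onto yeast extract agar with nourseothricin and hygromycin, so growth requires both alleles.
4. Pick colonies promptly, since overgrown diploids can begin meiosis.
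5. Inoculate minimal sporulation liquid with nitrogen and without amino acids at OD600 0.025. Grow overnight to 0.3–0.5.
6. Wash three times in nitrogen-free medium and resuspend at 0.5.
7. Confirm that starved cells show both colors and that wild type makes spores within 24 hours without conjugating.
8. Reject clumps during segmentation. Put mei3Δ on each plate as the 2C arrest reference and mei4Δ as the reference for replication without spores.
9. Inspect the 4C objects for septa, because that DNA content alone does not prove meiosis.

If you must keep conventional diploids, add the reporters and score only small cells expressing both.

Switching is the inferred explanation, since the new strains also differ in their selection, so use the reporters to verify uniformity yourself. Take several time points too, as these strains do not guarantee tight synchrony.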